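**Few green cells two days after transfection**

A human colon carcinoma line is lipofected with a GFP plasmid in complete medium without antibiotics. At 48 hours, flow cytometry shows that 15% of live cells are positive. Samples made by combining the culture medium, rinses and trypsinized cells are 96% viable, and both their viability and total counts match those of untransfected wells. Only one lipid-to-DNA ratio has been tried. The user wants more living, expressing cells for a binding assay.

**Likely cause:** Plasmid delivery or expression is inefficient, and routine optimization is the right response.

Poor yield sometimes arises because lipofection triggers caspase-dependent apoptosis. Such cultures have missing cells or many dead floaters, and a pan-caspase inhibitor such as Q-VD-OPh, added shortly before the complexes and left in, can improve survival and expression. Here, the floating material was included, and both cell number and viability match the controls. There is no appreciable loss to prevent, so proceed without an inhibitor.

**What to do:**

1. Check the plasmid's concentration, purity and integrity. Use a low-endotoxin preparation, and confirm that its promoter is suitable for this line.
2. Transfect a trusted GFP plasmid in parallel. If that works well, investigate the original construct. If both perform poorly, test the reagent on an easily transfected line.
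3. Seed actively growing, well-dispersed cells to reach the density recommended for the reagent, commonly 70–90% confluence. Tight clumps restrict access to the complexes.
4. Form complexes in serum-free diluent, following the manufacturer's mixing order and incubation time.
5. Hold DNA constant and try 1, 2, 3 and 4 µL of lipid per µg, adjusting this range to the supplier's guidance. Then vary the total amount of complex at the best ratio. Use triplicate wells and retain untransfected controls.
6. Harvest at 48 hours exactly as before, keeping the medium and rinses. Set the GFP gate using untransfected cells.
7. Rank conditions by total count × viability × GFP-positive share of live cells, expressing the last two as fractions. Repeat the best condition on another day before preparing cells for the binding assay.

**When to reconsider:** If stronger conditions begin to kill cells, reduce the dose or check for apoptosis at that point. If cells stay healthy but mostly negative, try another reagent or electroporation.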